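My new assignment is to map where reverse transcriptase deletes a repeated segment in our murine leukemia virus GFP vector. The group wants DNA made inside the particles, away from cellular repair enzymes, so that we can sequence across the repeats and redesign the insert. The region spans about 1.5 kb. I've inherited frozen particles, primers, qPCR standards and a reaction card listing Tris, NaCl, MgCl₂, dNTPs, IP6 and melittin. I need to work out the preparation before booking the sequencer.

First I must add millimolar ribonucleotides to that card, and the simplest way is neutralized ATP at 6.7 mM final. Otherwise, DNA as long as my target will barely be made. PCR might still amplify the shorter, deleted copies, and I could mistake that bias for a very unstable insert.

I'll put the ATP into 25 mM Tris at pH 7.4 with 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin. For substrates I'll use 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP. I'll remove plasmid with DNase, inactivate it, give the particles 10 hours in the mix at 37 °C, and clean up on a column.

Could I just stabilize the capsids instead? No, because high IP6, GTP and UTP all do that and still leave synthesis poor. Only CTP, also at 6.7 mM, would stand in for ATP.

The reason is unknown and the evidence covers one buffer, so I'll check that my long amplicon weakens without ATP, and separately without dNTPs, before sequencing.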